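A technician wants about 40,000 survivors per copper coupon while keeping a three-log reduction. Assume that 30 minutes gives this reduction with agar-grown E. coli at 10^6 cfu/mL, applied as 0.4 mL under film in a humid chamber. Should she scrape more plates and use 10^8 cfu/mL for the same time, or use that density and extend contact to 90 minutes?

Drying might seem the hazard of the longer exposure, but the film and humid chamber guard against it. The real issue is that the second option compensates for a shortage of an agent supplied by a solid reservoir. Extra cells can exhaust a single measured dose, whereas a reservoir may replace whatever they take up.

Here the reservoir is the coupon, which probably releases ions continually and also kills by contact, though this explanation is untested. If no shortage develops, tripling the exposure overshoots the intended kill and may leave nothing to count.

The first option is the better start. For agar-grown E. coli on metallic copper, the log reduction, R, can remain about constant between 10^5 and 10^9 cfu/mL. Density then sets the survivor count, and time sets R. Expected survivors are 10^8 × 0.4 × 10^−3 = 40,000. She should suspend the cells in 1/500 nutrient broth and keep harvesting from agar, because liquid-grown cells are less susceptible. Since findings differ among laboratories, she should compare 10^6, 10^7 and 10^8 in the same run, using three independent cultures, and adjust the time only if R misses her target.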